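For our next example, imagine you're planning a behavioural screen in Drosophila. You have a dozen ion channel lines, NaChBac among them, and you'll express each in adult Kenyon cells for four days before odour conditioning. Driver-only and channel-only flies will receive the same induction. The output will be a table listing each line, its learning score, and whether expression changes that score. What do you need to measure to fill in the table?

Measure learning, and compare each line with its identically induced genetic controls. Train and test them side by side, calculate their scores in the same way, and call a hit when the expressing flies differ from both control groups, allowing for the number of lines you test.

Now, some of you will remember that NaChBac can fool people. Give it four days in adult Kenyon cells and spiking is strongly suppressed, learning is impaired, and odour-evoked calcium in the axons and dendrites still looks normal. Anyone who explains that behaviour by more or less firing, relying on the images or on the channel's reputation, is on unsafe ground. For that claim, you would count spikes against injected current at the time of the behavioural test.

But look at the columns in our table. They ask only whether expression changes learning. None says anything about firing, and a NaChBac line that learns poorly is a valid hit whichever way its spiking has moved. Spike counts wouldn't alter a single entry. So run the screen as designed and list your hits.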